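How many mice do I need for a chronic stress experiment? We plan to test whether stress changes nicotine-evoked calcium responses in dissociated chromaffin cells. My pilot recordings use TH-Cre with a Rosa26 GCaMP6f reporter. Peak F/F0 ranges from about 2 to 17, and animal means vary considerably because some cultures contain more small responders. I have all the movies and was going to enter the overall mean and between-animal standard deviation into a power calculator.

Find out what that spread represents first, because you may be budgeting mice to overcome uneven labeling. TH-Cre can give patchy expression even with a Rosa26 reporter. Expect barely fluorescent cells to give ratios around sevenfold lower despite normal kinetics.

Dividing by baseline only removes expression when resting indicator light, G, far outweighs cellular autofluorescence, A. For a true fold change R, you observe 1 + (R − 1) × G/(G + A). Subtracting a cell-free region does not remove A.

1. Plot every cell's peak F/F0 against its background-subtracted baseline, using recordings with identical settings. This matters most: see whether the small responders collect at the dim end.
2. Compare time to peak, half-width, noise and bleaching. Dim, noisy, bleaching cells with normal timing suggest little indicator. Bright cells with low ratios suggest raised resting calcium. Equal baselines or changed kinetics call for physiological tests.
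3. Immunostain for GFP and tyrosine hydroxylase, and estimate A from reporter-negative cells. Ionomycin alone will not settle this, because A also biases F0/Fmax.
4. Define high and low basal fluorescence groups, and tabulate counts, amplitudes and kinetics separately for each mouse. Do not pool their amplitudes or read the lower ratios as less calcium entry.
5. Choose your driver after inspecting several animals. TH-Cre coverage can drop to roughly a tenth of chromaffin cells, whereas Sox10-Cre tends to label nearly all. It also labels glia, so verify identity if you move to slices.
6. Calculate power from per-mouse means of adequately bright cells, with a baseline criterion fixed for both arms, or from a fresh pilot if you change drivers. Track dim-cell counts in both arms.

The evidence linking dimness to small ratios is limited, and the autofluorescence mechanism has not been tested, so let your own plot and staining guide the decision.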